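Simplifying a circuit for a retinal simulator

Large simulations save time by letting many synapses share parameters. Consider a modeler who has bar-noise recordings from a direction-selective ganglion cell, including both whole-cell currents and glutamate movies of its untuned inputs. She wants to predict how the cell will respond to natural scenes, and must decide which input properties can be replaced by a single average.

That decision requires a space-time map of every recorded input. The whole-cell map blends neighbors together and can make a shared spatial filter seem harmless, although differences in size, orientation or surround can supply nearly as much tuning as kinetic differences. Fit these four properties for each input, adding bar orientations if necessary, and verify that the sum predicts reserved motion trials. Then replace each property in turn with its mean, and retain the variation wherever selectivity falls. Spatial mechanisms are supported mainly by models, so this check must decide for her cell.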